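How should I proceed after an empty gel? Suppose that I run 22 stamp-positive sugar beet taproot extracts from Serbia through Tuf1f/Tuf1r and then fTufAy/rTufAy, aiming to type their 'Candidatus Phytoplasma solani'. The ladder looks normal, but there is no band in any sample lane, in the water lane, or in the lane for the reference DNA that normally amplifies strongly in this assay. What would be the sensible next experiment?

**Best answer:** Check your reagents and repeat the same assay. The deciding lane is the one with your reference DNA.

There is a real problem with this PCR in Pannonian beet taproots. Close to half of infected sugar beets give a trace of product or none, and the remedy for those samples is fusAF1/tufBR1 followed by fusAF2/tufBR1. But you can only recognise such samples in a run that worked. With a dependable positive control also blank, your gel says nothing about the 22 extracts. The normal ladder shows that the gel and stain worked, which points you back to the amplification.

I would go through it in this order:

1. Mark the run as invalid, and enter no negative results for the beets.
2. Check your worksheet for an omitted component or a dilution error. Confirm that Tuf1f/Tuf1r went into the first round and fTufAy/rTufAy into the second, and that first-round product was actually transferred.
3. Verify both cycler programs, and look for evaporation or loose caps.
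4. Make fresh primer dilutions, and use fresh aliquots of buffer, dNTPs and reference DNA, with a polymerase known to be active.
5. Run both rounds on the reference and a no-template control first, to spare your extracts. You want a clear band of the expected length from the reference and nothing from the water.
6. Once that works, repeat all 22 samples from the original extracts with both controls included.

From the valid run, take the clear products into separate HpaII and TaiI digests, and read them on 8% polyacrylamide against tuf-a, tuf-b and tuf-d references. Only samples that remain weak or blank beside a working control become candidates for the semi-nested rerun.

Changing primer systems now would leave a bad reagent or a wrong program undiscovered. Make up a fresh mix and run the standard nested PCR again.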